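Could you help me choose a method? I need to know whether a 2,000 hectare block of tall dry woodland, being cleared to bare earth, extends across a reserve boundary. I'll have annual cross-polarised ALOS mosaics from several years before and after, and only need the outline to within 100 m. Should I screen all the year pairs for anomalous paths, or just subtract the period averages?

You are comparing images stitched from different days, which can turn acquisition offsets into apparent change. In these mosaics the resulting stripes may resist moisture correction, probably partly because of provider adjustments. That is why people measuring slow biomass trends downweight outlying paths.

To mislead you, however, a stripe would have to create, hide or move the edge you are tracing. Stripping tall woodland to bare earth lowers cross-polarised backscatter by several decibels along a sharp perimeter. A broad offset of half a decibel may well be present, but it leaves that perimeter where it is.

Just subtract the averages. Take each period's mean in linear power, trace the block of steep decline, and lay the reserve boundary over it.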